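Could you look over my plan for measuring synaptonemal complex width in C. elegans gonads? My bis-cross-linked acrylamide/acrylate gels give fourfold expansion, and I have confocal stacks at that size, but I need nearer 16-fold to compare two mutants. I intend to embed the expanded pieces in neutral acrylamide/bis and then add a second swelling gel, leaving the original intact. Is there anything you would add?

Add a radical treatment before each new casting. Set gels keep dangling vinyl groups that cannot be washed out and can graft onto the next network, potentially restricting or distorting expansion.

Rock your pieces in 0.2% ammonium persulfate plus 0.2% TEMED in water, with no monomer, for 2.5 hours at 37 °C. Rinse in water for 30 minutes at that temperature and 30 at room temperature. Do this now and again once the neutral gel sets.

The benefit for gonads is uncertain, so compare distortion and signal against a few untreated pieces.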